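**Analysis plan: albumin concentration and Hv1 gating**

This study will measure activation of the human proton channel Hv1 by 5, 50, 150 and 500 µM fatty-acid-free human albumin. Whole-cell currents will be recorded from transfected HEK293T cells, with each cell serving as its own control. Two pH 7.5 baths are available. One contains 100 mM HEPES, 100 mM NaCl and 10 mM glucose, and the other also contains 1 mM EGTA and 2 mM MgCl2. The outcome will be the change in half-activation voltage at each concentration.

**Eligible recordings.** Only recordings in the bath without EGTA will enter the analysis. In this expression system, the chelator alone moves human Hv1 activation about 40 mV negative and masks the albumin response. Pooling the baths would therefore understate albumin's effect. EDTA causes an equally large baseline shift in HEK293T cells and will also be excluded.

**Measurement.** With the pipette at pH 6.5, cells will be held at −60 mV and given 1.5 s steps up to +60 mV at 10 s intervals. Conductance will be calculated as current divided by the difference between step and reversal potentials. Boltzmann fits will supply half-activation voltages, from which each cell's albumin-free value will be subtracted.

**Quality control.** The 500 µM dose will serve as the positive control, with an expected shift near −40 mV. Its failure will prompt a check of protein stocks and solutions.

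**Reporting.** Because these curves cannot separate direct action from trace-metal removal, no binding constant will be inferred. We will report mean shifts and confidence intervals against concentration in chelator-free bath.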